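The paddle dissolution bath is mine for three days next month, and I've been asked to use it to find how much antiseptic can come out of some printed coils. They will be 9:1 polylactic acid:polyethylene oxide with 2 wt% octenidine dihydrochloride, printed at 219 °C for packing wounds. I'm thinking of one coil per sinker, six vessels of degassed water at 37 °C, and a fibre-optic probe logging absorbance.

What catches my eye is octenidine printed in this blend at 219 °C. Such prints give water almost nothing, yet give up nearly everything within three days in 2 wt% Tween 20, a surfactant. I need Tween for the releasable amount, calculated as concentration times vessel volume, with the probe calibrated in each liquid and blanked against drug-free coils. Culture media draw out roughly a tenth at most, and Tween is unproven as a guide to wound delivery. So three vessels get Tween, and three get simulated wound fluid.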